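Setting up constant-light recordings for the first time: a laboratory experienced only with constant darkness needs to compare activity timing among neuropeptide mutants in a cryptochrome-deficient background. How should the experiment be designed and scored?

Keep your DD protocol, but entrain for five days in 12:12 LD at 25 °C, then leave the lights on for ten days. Use white LEDs, measured at each monitor, with identical entrainment followed by LL at about 30, 300 or 1,000 lux. Run all three, because phase in flies lacking both CRY and PDF signaling can move with brightness, enough to erase or reverse an apparent delay, while cry alone barely moves. Brighter light also encourages cry mutant rhythms to split. Disable the light timer for LL, log light and temperature, and avoid monitors shading one another.

Use 32 males per genotype and intensity, aged two to five days, spread across monitors, in two or three independent runs. Include wild type, cry alone, each neuropeptide mutant and each double in a matched background, preferably with a null such as cry01 or cry02. Wild type should become arrhythmic while cry stays rhythmic, so pilot those two first. A parallel DD run shows which effects require light, though Pdf and cry doubles are mostly arrhythmic there.

Score LD peak times and anticipation first, ignoring startle responses. For LL days 3 to 10, report percentage rhythmic, period and power with your usual periodogram and a preset threshold. Inspect individual actograms and score split rhythms separately.

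For phase, take each fly's fitted cosine peak on LL day two, since rhythms can fade within five cycles, and compare circular means at each intensity. Claim a general advance or delay only if its direction holds at all three. Averaging across days misleads, because a one hour period difference accumulates to five hours in five days. Check that you are following the same activity bout, since Pdf and cry double mutants can lack the normal evening peak.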